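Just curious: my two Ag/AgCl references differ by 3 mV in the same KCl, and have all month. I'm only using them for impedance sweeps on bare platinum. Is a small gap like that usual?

Yes, that's entirely usual. Healthy Ag/AgCl references often differ by a few millivolts, and a gap that holds at 3 mV for a month suggests both are stable. Impedance sweeps measure the response to a small AC signal, so that little DC offset makes no practical difference on bare platinum.

Carry on with either, storing them in KCl matching their filling solution. I'd only refresh the solution and check the frits if the gap starts wandering or grows beyond about 10 mV.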